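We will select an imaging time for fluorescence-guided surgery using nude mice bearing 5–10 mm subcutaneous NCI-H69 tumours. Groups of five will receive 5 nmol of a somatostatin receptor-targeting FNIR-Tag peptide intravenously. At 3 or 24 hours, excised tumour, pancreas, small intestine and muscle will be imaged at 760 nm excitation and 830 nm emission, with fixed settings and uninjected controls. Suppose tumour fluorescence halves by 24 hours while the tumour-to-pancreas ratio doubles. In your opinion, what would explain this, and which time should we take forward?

If tumour signal halves while its ratio to pancreas doubles, pancreatic signal must have fallen to about a quarter. That fits receptor-mediated internalisation and retention in the tumour, combined with faster washout from normal tissue and clearance of circulating probe.

Absorption and scattering do differ between organs, so these ratios are not exact concentration ratios. To create a twofold improvement, however, the relative attenuation of tumour and pancreas would have to change twofold between time points. That is unlikely with the same tissues, similar tumour sizes and fixed near-infrared settings. Surface fluorescence is also what the surgeon sees.

The other concern is that the remaining signal might approach the detection floor. Autofluorescence is low at these wavelengths, and a halving after a 5 nmol dose should leave adequate tumour signal, which the uninjected controls will confirm.

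The likeliest explanation is thus preferential tumour retention, and 24 hours is the time to take forward, because contrast matters more than peak brightness for defining margins. Three hours would be preferable only if the intended surgical camera struggled with the dimmer tumour, or if contrast against intestine or muscle worsened appreciably.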